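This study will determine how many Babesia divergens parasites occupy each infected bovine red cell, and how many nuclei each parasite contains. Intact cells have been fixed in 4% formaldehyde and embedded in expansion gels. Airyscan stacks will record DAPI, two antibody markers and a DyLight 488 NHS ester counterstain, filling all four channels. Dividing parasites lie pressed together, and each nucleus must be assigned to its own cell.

The ester will be applied at 10 µg/mL in PBS containing 3% BSA. In Plasmodium-infected cells, this diluent reveals host, parasite and nuclear membranes, whereas conventional plain PBS emphasises protein-dense organelles, even after blocking. Nuclei will be segmented in 3D by automatically thresholding DAPI minus the ester signal, which sharpens their borders. Parasites will be counted manually.

Because transfer to Babesia is unproven, we will first stain halves of one gel in the two diluents. Adoption requires clearer boundaries with BSA and no erosion of nuclear interiors after subtraction.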